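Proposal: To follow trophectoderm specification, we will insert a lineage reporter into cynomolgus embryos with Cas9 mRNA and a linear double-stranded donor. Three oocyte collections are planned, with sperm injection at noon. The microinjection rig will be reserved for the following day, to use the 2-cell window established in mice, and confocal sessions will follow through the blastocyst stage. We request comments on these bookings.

Review: The calendar is built around a window whose value was established in a different organism. Such windows can shift or vanish between species, even where the embryos look alike. Once staff and equipment are committed to one, the assumption becomes difficult to undo.

Here, a next-day reservation means that the embryos will probably have passed their most productive stage before the rig is available. All three collections could yield too few labelled embryos to say anything about lineage.

The gain that mice show at two cells does not carry over to cynomolgus embryos, in which zygote injection is substantially better. Nor would a later booking, nearer genome activation, help, since 4-cell injection ranks last. This order has no demonstrated cause and has not been widely replicated, but it is the best available basis for scheduling.

Please book the rig and an operator for the evening of fertilization. Pronuclear checks should start at about 18:00, with 1–3 pl injected as each zygote shows two pronuclei. Additional labelled embryos should be sought through transient POLQ knockdown, using CasRx mRNA (100 ng/µl) and three or four guides (50 ng/µl each). Allow time to inject control-guide siblings at every collection, and report positive blastocysts per injected embryo so that any toxicity is counted.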